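Vaccine potency assays estimate surviving antigen from how much antibody it captures. Leftover antibody is measured on a plate, but the preservative thimerosal arrives there too and depresses the signal, possibly by harming the reagents. Against preservative-free standards, the vaccine can look too potent.

Mass spectrometry of plasma has its own stowaway. Sodium probably prevents some amino acids from ionising efficiently, so removing most of it can enlarge their peaks. In each case, something delivered with the sample weakens the response.

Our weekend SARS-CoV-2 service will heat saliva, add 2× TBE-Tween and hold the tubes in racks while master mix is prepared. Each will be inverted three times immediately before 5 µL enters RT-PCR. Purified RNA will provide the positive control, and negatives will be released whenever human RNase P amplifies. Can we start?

The procedure delivers whole specimen to a reaction whose positive control is clean, so suppression could pass unnoticed. Inversion returns particles to the liquid, and these probably interfere as preservative and sodium do. Here the error is an underestimate, with infected people reported negative. Donors vary too much for one matched standard, so reduce what is carried over.

Resuspending saliva sediment can raise threshold cycles and erase positives. Findings elsewhere are inconsistent, so amend and verify the procedure first.

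1. Invert only when adding buffer.
2. Rest tubes upright for five minutes or longer, then pipette supernatant only.
3. Compare rested and inverted aliquots of a few dozen separately spiked salivas.
4. Don't treat RNase P as proof of a true negative, since it can persist when viral signal fails, even after settling. Swab suspected cases.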